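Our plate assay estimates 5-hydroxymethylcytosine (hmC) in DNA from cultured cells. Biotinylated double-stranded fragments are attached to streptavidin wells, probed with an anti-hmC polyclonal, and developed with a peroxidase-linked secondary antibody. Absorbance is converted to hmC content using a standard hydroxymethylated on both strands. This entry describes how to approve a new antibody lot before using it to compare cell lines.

1. Make five duplexes differing only in the two cytosines of a single CpG: hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C, where mC is methylcytosine. An antibody can recognize our usual standard while almost ignoring hmC opposite plain C.
2. Biotinylate the first-listed strand and anneal with excess untagged complement, because captured single-stranded hmC could imitate duplex binding. Give single-stranded hmC its own positive-control wells.
3. Load equal amounts, titrate the antibody, and subtract the C/C background. Extra antibody may not rescue a poorly recognized pairing.
4. Base approval chiefly on hmC/mC versus hmC/C. Each contains one hmC, so unequal signals with blank mC/mC wells reveal dependence on the opposite strand. Blank mC/mC wells alone are insufficient, as mC can help binding without being a target.
5. If the two differ, switch to fully denatured samples and standards, for example on a dot blot. Separating the strands removes the bias, along with any pairing information.
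6. Repeat for every lot, because this behaviour is documented only for one polyclonal on short probes.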